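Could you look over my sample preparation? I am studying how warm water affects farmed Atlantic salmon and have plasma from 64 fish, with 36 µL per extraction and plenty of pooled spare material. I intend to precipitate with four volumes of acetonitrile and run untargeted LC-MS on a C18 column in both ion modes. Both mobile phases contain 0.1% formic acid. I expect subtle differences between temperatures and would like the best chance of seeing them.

I would make one change: bring the plasma itself to 1% (v/v) formic acid before precipitation. Acetonitrile alone can give smaller, less consistent peaks, perhaps because metabolites stay attached to proteins and get spun out. Your mobile phase arrives too late to help, as would acid added to the supernatant. Do not copy its 0.1% concentration, which is too low.

Add 4 µL of 10% aqueous formic acid to 36 µL of plasma and vortex for 30 seconds. After a brief, fixed interval on ice, mix in 160 µL of cold acetonitrile. Chill for half an hour, centrifuge for 15 minutes at 16,000 × g and 4 °C, and take the supernatant. Acidify blanks and controls too.

Both modes should gain signal, while precision should improve mostly in positive mode. I cannot promise this for fish, so prepare five pooled aliquots by each route first. Switch the whole study if peaks grow, more features have coefficients of variation below 30% and 5%, and your key compounds hold up. Some amino acids may weaken.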